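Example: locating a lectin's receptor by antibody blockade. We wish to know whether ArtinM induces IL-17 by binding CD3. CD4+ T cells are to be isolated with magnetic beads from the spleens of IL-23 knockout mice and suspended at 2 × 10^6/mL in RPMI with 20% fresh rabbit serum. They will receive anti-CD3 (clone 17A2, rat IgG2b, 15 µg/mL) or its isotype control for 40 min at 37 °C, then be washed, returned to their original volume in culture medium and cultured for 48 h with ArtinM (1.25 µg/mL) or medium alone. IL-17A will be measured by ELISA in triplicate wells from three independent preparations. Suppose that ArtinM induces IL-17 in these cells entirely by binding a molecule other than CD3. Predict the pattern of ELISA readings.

The ELISA reports accumulated IL-17A, which depends on how many living cells remain as well as how strongly each responds. If ArtinM binds elsewhere, I would initially expect anti-CD3 to make no difference, so I need to ask whether the pretreatment could lower output by another route.

The fresh rabbit serum worries me. Without heat inactivation it supplies active complement, and rat IgG2b fixes complement well. Essentially every CD4+ T cell will be coated with antibody and held in 20% serum for 40 minutes at 37 °C, which amounts to a T-cell depletion protocol. I would expect most to lyse, while the nonbinding isotype spares its cells. Washing cannot reverse this, and restoring the original volume leaves the loss uncorrected.

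Could anti-CD3 instead stimulate the survivors? It might, but soluble antibody is a weak stimulus for purified T cells, and a few survivors are unlikely to replace the lost output.

I therefore predict substantial IL-17A with isotype plus ArtinM, much less or near background with anti-CD3 plus ArtinM, and background in both medium groups. This will look like receptor blockade even though ArtinM never binds CD3. I would repeat the pretreatment in heat-inactivated serum or serum-free medium, or use Fab fragments, then count viable cells and plate equal numbers. A PMA/ionomycin control would expose the cell loss, since that CD3-independent response should also collapse under the present protocol.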